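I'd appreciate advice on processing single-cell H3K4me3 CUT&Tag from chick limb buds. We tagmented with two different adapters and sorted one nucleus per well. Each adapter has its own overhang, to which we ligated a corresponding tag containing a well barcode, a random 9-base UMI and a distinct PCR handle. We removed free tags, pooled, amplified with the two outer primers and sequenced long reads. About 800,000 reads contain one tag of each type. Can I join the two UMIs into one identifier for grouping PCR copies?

Yes, you can use the pair as one identifier, together with the well barcode and mapping position.

Joining UMIs adds information only if they are independent. That fails in single-adapter Tn5 libraries barcoded by droplet PCR, where the two ends usually share a UMI. The likely reason is that complementary adapters pair within a strand, and an untagged end is extended across the existing tag. Your UMIs were attached by separate ligations to different adapters, and both were in place before amplification. That copying route is absent, so standard paired-UMI processing is appropriate.

1. Locate the two handles and use them to put all reads in the same orientation. This prevents one molecule from appearing under two reversed identifiers.
2. Match both well barcodes to your plate map. Set aside reads assigned to two different wells, as they may be chimeras from the pooled PCR.
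3. Join the UMIs in a fixed order to make an 18-base identifier. Do not use one half to correct the other.
4. Trim and align the inserts. Group reads by well and both insertion coordinates, allowing a few bases for alignment uncertainty.
5. Cluster the identifiers within each group, tolerating sequencing errors. At 2% error per base, only 0.98^18, or about 70%, will be read perfectly, so exact grouping would inflate your counts. Choose an edit-distance threshold that identifiers from unrelated loci rarely pass.
6. Count each cluster once, and build any consensus from the reads within that cluster.

As a routine check, compare the two UMIs of each read in their tag orientation. Uniform 9-base labels agree with probability 4^(−9), or one in 262,144, which predicts about three of your reads. Uneven base composition or PCR copies of a chance match can raise that a little. The overall distance distribution should look like the one you get by shuffling UMIs within wells.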